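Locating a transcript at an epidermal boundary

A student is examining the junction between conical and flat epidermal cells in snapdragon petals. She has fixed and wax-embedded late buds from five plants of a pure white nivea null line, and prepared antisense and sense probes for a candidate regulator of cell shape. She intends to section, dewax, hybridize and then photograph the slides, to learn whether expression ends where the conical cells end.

Follow the standard protocol and photograph the sections once the signal has developed. An earlier set of images, taken in wax, is valuable when expression must be compared with magenta or yellow regions, because snapdragon pigments can survive embedding and then disappear during dewaxing and subsequent treatments. These petals are pure white, however, and the boundary is defined by cell shape. The walls remain visible beside the signal in the finished preparation.

Cut perpendicular to the epidermis and across the junction, since oblique cuts can make cones appear flat. Mount, dry, dewax and hybridize, placing neighbouring sections with the sense probe to assess background. Image in brightfield, adding differential interference contrast if the walls are faint.

Mark the last conical cell using a consistent shape criterion, and mark the last cell with signal above background. Count the cells between these points in several flowers. Where shape changes gradually, report a transition zone. Interpret any offset with bud age in mind, as a cell keeps its shape after the transcripts that directed it have declined.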